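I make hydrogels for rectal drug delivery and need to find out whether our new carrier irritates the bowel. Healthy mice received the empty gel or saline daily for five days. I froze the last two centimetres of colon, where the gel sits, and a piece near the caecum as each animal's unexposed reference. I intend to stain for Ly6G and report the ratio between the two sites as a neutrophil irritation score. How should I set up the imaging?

That ratio could make a harmless gel look irritating. The absorptive lining of the distal mouse colon normally produces plenty of Ly6G, while the lining near the caecum produces little or none. Your sites would differ without a single neutrophil arriving.

Compare gel with saline at the same distance from the anus, and change the stain to neutrophil elastase, EpCAM and DAPI. Have the software mark the epithelium first, then accept only cells with elastase and no EpCAM. Inspect some for lobed or ring-shaped nuclei, and tally any lodged in the lining or crypts by hand. Express each mouse's count per millimetre of muscularis mucosae, because swelling distorts area.

Simply subtracting the saline group's Ly6G signal would be unsafe too. A gel that strips the lining removes positive cells and could look gentle.

The epithelial pattern has been described in a limited range of mice and staining conditions, so check your Ly6G clone on both saline segments. Test the new panel on those and on a known inflamed section. Saline animals should have almost no neutrophils.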